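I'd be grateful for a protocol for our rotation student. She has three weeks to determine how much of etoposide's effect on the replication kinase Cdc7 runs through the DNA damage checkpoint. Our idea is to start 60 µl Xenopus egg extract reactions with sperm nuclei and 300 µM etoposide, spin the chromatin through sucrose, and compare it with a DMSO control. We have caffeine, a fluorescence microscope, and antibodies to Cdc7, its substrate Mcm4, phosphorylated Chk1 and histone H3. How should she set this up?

The usual approach is to mix everything at once and credit any change to the checkpoint, but that overlooks a second effect. In Xenopus egg extract, 300 µM etoposide given with sperm stunts the nuclei and lowers chromatin-bound Cdc7, and the Cdc7 stays low when the checkpoint is inhibited. Labs differ in what they find here, so have her test your extract first.

1. Incubate sperm in extract at 10 ng DNA/µl and 23 °C, counting sperm addition as time zero.
2. Add DMSO or 300 µM etoposide at either 0 or 30 minutes. Run each with and without 5 mM caffeine to inhibit the checkpoint, making eight reactions.
3. Sample at matched times after sperm addition, such as 45, 60 and 90 minutes.
4. Blot chromatin for Cdc7 and Mcm4, with H3 for loading. Blot nuclear samples for phosphorylated Chk1 to see whether the checkpoint is on and whether caffeine suppresses it.
5. Measure nuclear size at 90 minutes.

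She should score Cdc7 separately from the gel shift that marks Mcm4 phosphorylation. After early etoposide, caffeine brings back the shift without bringing back Cdc7, so recovery of one cannot stand in for the other.

In this system, addition at 30 minutes gives normal-sized nuclei, a normal shift and more Cdc7, though not necessarily the control amount. Whether it still triggers the checkpoint is unsettled, which makes the Chk1 blot essential.

Then choose the schedule by looking for small nuclei or Cdc7 loss that resists caffeine. If neither addition time produces them, keep your original plan. If both do, or the late dose gives no checkpoint signal, try aphidicolin or the restriction enzyme EcoRV with the same controls. If only the early dose produces them and the late dose activates Chk1, use the 30-minute addition for the rest of her rotation.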